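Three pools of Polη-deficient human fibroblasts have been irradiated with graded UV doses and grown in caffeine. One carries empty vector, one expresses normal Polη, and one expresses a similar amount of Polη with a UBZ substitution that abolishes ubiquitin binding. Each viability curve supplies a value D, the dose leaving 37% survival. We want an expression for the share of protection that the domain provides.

The natural first attempt is L(point), where L(x) = [D(wild type) − D(x)]/[D(wild type) − D(vector)].

However, UBZ point mutants can accumulate poorly on chromatin despite normal expression. As rough bookkeeping, L(point) = U + E, where U reflects lost binding and E is extra harm from the altered domain. One measurement cannot separate them.

Deleting the domain removes E. Residues 1–511 with an added C-terminal nuclear localization signal give L(truncation) ≈ U + P, where P reflects losing the PCNA-binding box PIP2. A full-length PIP2 mutant measures P, which should be small. Therefore:

U ≈ L(truncation) − L(PIP2 mutant).

Prefer this estimate when the point mutant rescues worse than the truncation and is depleted from chromatin. Test depletion for all constructs, with and without UV, by detergent extraction, micrococcal nuclease release and immunoblotting of every fraction.

Redundancy can shrink U, so also compare full-length protein mutated in all three PIP boxes with the truncation mutated in PIP1 and PIP3. Greater loss in the latter supports a UBZ contribution.

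The estimate remains approximate because truncation also removes RAD18-binding, REV1-binding and regulatory sites.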